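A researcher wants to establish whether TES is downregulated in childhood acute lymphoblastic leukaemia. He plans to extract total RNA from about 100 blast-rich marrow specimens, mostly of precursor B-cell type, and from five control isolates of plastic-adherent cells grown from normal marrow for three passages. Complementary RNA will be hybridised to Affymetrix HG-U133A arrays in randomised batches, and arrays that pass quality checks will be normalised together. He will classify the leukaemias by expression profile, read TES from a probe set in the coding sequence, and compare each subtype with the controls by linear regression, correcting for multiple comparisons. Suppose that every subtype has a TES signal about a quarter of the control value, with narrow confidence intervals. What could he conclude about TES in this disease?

He could conclude that TES RNA is about fourfold lower in the leukaemic specimens than in cultured marrow stromal cells. He could not conclude that TES is downregulated in the disease, because the controls are the wrong cell type.

Growing the plastic-adherent fraction of marrow for three passages selects fibroblast-like mesenchymal stromal cells and removes nearly all the haematopoietic cells. The leukaemias arise from lymphoid precursors. Downregulation means that they express less TES than those normal precursors do, and the experiment never measures that starting level.

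This mismatch could account for the whole result. TES encodes testin, a protein associated with focal adhesions and actin stress fibres. Large cells spread on plastic and growing in serum could easily express several times as much of it as small, rounded lymphoid cells, whether normal or malignant. Finding the same reduction in every subtype is just what a lineage or culture difference would produce, although a silencing event shared by the leukaemias could produce it too.

Reliance on one probe set is a much smaller concern, since the same coding-sequence probes read all the samples and their efficiency largely cancels in the ratio. Randomised batches, joint normalisation and narrow confidence intervals establish that the measured difference is reliable, but they cannot identify its cause.

He should compare the blasts with uncultured normal B-cell precursors, such as CD19-positive, CD10-positive cells sorted from paediatric marrow, and use thymocytes for any T-lineage cases. Fresh CD34-positive progenitors would be a useful, though less exact, additional reference. These should be processed alongside leukaemic samples, with TES confirmed by quantitative RT-PCR. If the blasts remain low against their normal counterparts, he can then call the gene downregulated.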